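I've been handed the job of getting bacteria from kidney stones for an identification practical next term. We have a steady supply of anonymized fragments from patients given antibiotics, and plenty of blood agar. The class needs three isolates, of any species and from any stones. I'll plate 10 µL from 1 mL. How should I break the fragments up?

My targets are inside something dense, and what stays inaccessible tends to read as missing. Faint RNA signals go undetected in whole embryos, possibly because probes cannot get in. Similarly, brief grinding probably leaves bacteria trapped, so stones near the plating limit can test negative when brief bead beating would detect them.

That may well happen here. But it only misleads someone who draws a conclusion from the negatives, and I won't. Any three isolates complete the job, and a missed stone just means taking another.

I'll use a sterile hand grinder, plate the suspension, and incubate at 37°C for 48–72 hours. Once I have three pure isolates, I'll freeze stocks and stop.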